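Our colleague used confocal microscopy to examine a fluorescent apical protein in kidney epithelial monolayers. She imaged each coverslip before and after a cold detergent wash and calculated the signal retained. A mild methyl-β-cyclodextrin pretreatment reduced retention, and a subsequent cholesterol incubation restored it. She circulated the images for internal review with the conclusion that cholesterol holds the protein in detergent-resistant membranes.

The main gap is that nobody has measured what the pretreatment took out. Cyclodextrin can dislodge a protein while depleting phosphatidylcholine and sphingolipids, even when bulk cholesterol seems untouched. Cholesterol loading might then make up for the lost order. This ambiguity affects a microscope readout just as it does a gradient, and adding only a cholesterol assay would leave it unresolved.

I recommend three or more independent repeats with dishes matched to the coverslips. Each needs vehicle, cyclodextrin and add-back groups, plus a group left to recover for the add-back period without cholesterol.

She should wash and homogenize those cells, discard the nuclei, and collect membranes without detergent for an hour at 100,000 × g. After measuring protein and cholesterol, she should blot total target and flotillin to see whether either was lost outright.

The decisive step is to extract every group with chloroform and methanol and quantify phosphatidylcholine and sphingolipids. Mass spectrometry will serve, as will thin-layer chromatography with standards and linear-range densitometry. Each lipid's loss is 1 − treated/vehicle, using amounts per milligram of protein. Composition percentages would distort the comparison, because removing one class enlarges the remaining shares.

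She should then image at the original dose, whatever the cholesterol reading. Companion gradients can confirm the shift, with target and flotillin each scored as buoyant signal over total signal.

Her conclusion gains support if cholesterol is the sole lipid lost and add-back brings it and retention to control values. Overshoot, or other lipids staying low, could indicate compensation. For now, and if other lipids prove depleted, the wording should be "cyclodextrin-sensitive and reversed by cholesterol loading." Reproducing the effect by suppressing cholesterol synthesis would provide independent evidence.

Results elsewhere conflict, and similar treatments often do remove plenty of cholesterol. She needs to check these monolayers directly, remembering that pooled membranes can hide a loss restricted to the surface.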